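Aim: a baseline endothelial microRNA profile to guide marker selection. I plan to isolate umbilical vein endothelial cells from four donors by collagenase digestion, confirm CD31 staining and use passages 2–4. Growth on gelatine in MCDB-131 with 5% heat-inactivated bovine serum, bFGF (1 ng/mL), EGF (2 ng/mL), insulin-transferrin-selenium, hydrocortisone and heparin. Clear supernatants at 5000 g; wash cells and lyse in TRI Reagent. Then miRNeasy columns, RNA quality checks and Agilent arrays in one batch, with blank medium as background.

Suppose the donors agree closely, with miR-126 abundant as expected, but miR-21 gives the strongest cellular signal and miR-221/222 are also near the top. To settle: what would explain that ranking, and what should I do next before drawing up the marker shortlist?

These are passaged cells dividing in serum, bFGF and EGF without flow, whereas endothelium in vivo is largely quiescent. miR-21 and miR-221/222 respond to mitogenic signalling, so culture plausibly raises exactly the signals in question. Donor agreement cannot exclude this, since all four share the medium, and the blank only reveals RNA contributed by the medium. Probe efficiency also affects array rank.

Treat the ranking as a cultured-cell profile. Next, compare freshly isolated, CD31-sorted cells with passaged cells from the same cords by RT-qPCR. Shortlist candidates that are abundant before culture and enriched over blood cells and smooth muscle. Keep miR-126, checking platelet contribution; miR-21 and miR-221/222 are too widely expressed to qualify on abundance alone.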